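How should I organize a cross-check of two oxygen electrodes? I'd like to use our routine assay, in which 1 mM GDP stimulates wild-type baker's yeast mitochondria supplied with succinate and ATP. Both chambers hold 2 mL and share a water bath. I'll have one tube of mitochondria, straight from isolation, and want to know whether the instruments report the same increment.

Your reference material will be brand new when testing starts. Whenever a reference shifts abruptly early in its life, whichever instrument reads it first gets blamed for the difference.

With these mitochondria, GDP can raise respiration about 2.3-fold in the opening trace but only about 1.25-fold for hours afterwards. The electrode used first could therefore report five times the increment, and you might service a sound instrument. Alternating won't compensate, because the big response never comes round again.

Run one GDP trace on either electrode and record it outside the comparison. After 15–30 minutes, repeat on that same electrode until two successive increments, each measured from its own baseline, match within its usual scatter. Then compare the instruments in balanced order, with enough repeats for a signal of only about 50 nmol O/min/mg. Return to the original electrode at the end to verify that the response is unchanged.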